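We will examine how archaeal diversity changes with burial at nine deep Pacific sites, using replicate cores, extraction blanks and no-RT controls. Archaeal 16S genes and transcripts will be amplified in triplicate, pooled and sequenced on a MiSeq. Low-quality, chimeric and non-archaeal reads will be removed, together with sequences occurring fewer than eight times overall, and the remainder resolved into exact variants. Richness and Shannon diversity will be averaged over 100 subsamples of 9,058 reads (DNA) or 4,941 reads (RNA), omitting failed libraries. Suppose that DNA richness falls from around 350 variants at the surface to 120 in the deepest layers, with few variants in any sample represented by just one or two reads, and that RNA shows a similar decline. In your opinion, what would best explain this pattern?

Amplicon richness counts the variants recovered from a fixed number of reads, so subsampling makes layers comparable within each dataset. DNA can include relics of dead cells, whereas RNA better reflects living ones. The blanks and no-RT controls check for reagent contamination and DNA carryover.

Could discarding sequences seen fewer than eight times create the decline? It trims the rare tail and, with denoising, partly explains the scarcity of singletons and doubletons, so the counts are underestimates. However, the cutoff applies across the whole dataset. To produce a roughly threefold fall, it would have to remove far more variants from deep samples, whereas the longer rare tail is expected at the surface. If anything, it should flatten the gradient.

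The best explanation is selective survival during burial. As digestible organic matter and favourable electron acceptors are consumed, many surface lineages die out, with little immigration to replace them. A subset able to persist on very little energy remains. The parallel RNA decline indicates that the living, potentially active community narrows too.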